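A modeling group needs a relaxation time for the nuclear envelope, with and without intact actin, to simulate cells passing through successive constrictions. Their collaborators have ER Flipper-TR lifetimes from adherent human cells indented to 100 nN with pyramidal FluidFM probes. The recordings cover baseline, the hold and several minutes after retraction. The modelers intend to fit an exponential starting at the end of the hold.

Obtain the relaxation time from new recordings with sharpened cylinders. The reason follows from how the signal builds up.

Let B be baseline lifetime and L the increase at the end of the hold. Passive recovery with time constant T gives τ(t) = B + L exp(−t/T), which never exceeds B + L.

Retracting a pyramid, however, apparently adds a second stress, taking envelope and ER lifetimes to B + L + W. Here W is the first retracted reading minus the last in contact. Even if everything then decayed with the same T, merely regaining the indented value would take T ln(1 + W/L). A fit omitting W absorbs that delay by inflating T, and the simulation carries too much stress between constrictions.

Cylinders leave W near zero or slightly negative. Their more local loading can also reveal actin dependence that pyramids mask.

Because the evidence is slim, measure W with both shapes at similar stiffness, against untouched and continuously indented controls. Fit T only where cylinder recordings show a clear decline.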